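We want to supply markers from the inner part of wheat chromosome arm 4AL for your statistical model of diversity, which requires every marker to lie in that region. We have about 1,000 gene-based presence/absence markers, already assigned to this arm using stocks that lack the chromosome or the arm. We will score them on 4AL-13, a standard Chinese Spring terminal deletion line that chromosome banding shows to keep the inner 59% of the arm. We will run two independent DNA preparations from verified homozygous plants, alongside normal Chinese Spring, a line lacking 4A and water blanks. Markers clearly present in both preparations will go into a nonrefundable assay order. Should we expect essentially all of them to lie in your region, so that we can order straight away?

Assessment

A positive score shows that a sequence survives somewhere in 4AL-13, and placing it in the inner arm takes further assumptions. Related copies on other wheat chromosomes could give false positives, but these markers already disappear in stocks lacking the arm, and the line lacking 4A checks that again. Cross-reaction should therefore contribute little.

Contamination or a surviving normal chromosome could also make outer markers appear present. Verified homozygous plants, independent preparations and blanks make both unlikely. Additional small deletions in the stock would merely remove some usable markers, without putting wrong ones into the order.

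The structure of the deleted chromosome is less secure. Banding shows that about 59% of the arm's length remains, but it cannot establish that all of this is one continuous inner piece. A large internal deletion that left the original tip attached could look much the same as a terminal loss, since segments of ten megabases or more can escape notice. Markers in such a remnant would be present in both preparations and absent from the line lacking 4A, so they would pass every planned control.

Gene distribution would magnify that small error. Wheat genes are sparse near centromeres and crowded towards the ends, and gene-based markers follow them. For illustration, the inner 59% might hold 300 of the 1,000 markers, while a tip amounting to only 3% of the arm might hold 70. Retaining that tip would barely change the chromosome's appearance, yet 70 of the 370 selected markers, nearly a fifth, would come from the wrong end.

It is therefore unsafe to expect essentially all of them to lie in the region, and the order should wait. A retained outer segment is far from certain, but it is plausible enough to matter for a nonrefundable purchase and a model that tolerates no strays. The positive markers should first be aligned to the Chinese Spring reference genome, and only those in the continuous block running outward from the centromere should be ordered.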